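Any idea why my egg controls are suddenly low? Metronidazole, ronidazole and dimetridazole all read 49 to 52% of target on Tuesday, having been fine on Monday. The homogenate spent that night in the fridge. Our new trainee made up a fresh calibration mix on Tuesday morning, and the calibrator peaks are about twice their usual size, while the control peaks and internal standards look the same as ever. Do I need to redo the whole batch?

Tuesday's calibration mix is almost certainly twice its intended concentration. Doubled calibrator peaks halve every calculated result, and the unchanged control peaks clear both the extraction and the night in the fridge. You probably only need to redo the calibration.

1. Hold the results and keep the extracts cold and dark, since nitroimidazoles are light sensitive.
2. Go through the preparation with the trainee. With all three drugs equally affected, look for a shared step, such as a doubled aliquot, a half-size flask or the wrong intermediate solution.
3. Make a fresh mix independently and inject it beside Tuesday's, plus Monday's if any remains, at the same nominal dilution. Tuesday's should give twice the response. If the fresh mix is also high, check the stocks and the written recipe.
4. Prepare new calibrators, extracting them if your method requires it, and reinject them with the blanks, controls and samples. If the controls pass, report from that run.

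Re-extract only if the extracts are used up or beyond their established stability, the controls still fail, or your procedure demands it. Avoid simply doubling the results, because the exact error is unconfirmed.

Quarantine the mix, document the deviation and check anything else it was used for, as samples that appeared compliant may be over your action level. A quick comparison of each new mix against the old will catch this next time.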